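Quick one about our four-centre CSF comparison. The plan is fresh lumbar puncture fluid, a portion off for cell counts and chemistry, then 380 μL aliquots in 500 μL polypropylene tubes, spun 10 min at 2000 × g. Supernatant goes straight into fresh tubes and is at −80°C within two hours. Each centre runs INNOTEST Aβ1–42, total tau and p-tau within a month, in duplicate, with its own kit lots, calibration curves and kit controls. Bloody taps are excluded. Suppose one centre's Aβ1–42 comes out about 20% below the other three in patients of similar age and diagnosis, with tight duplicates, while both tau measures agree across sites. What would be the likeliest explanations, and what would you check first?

Let's follow an Aβ1–42 molecule out of the needle. It is dilute and hydrophobic, and within minutes it meets the collection tube wall, then a pipette tip, then the spin tube. At each surface it may stick, while the more soluble tau mostly travels on.

Could we lose it in the spin? Ten minutes at 2000 × g pellets cells but comes nowhere near sedimenting soluble Aβ or tau. With bloody taps excluded, there is little debris, so modest speed differences won't give us 20%.

Next our peptide meets another tip and a fresh wall, and waits to be frozen. Two hours allows little degradation but ample adsorption. Losses shared by all centres won't separate them, so we need something different at one site, such as an extra transfer, underfilled tubes or another brand. Polypropylene products differ enough that this could cost 20% while sparing tau.

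After a harmless month at −80°C, our survivor is thawed, perhaps waits in a transfer plate, and is read against a calibrator that is itself sticky and prone to aggregation. Here we know the centres differ, since each has its own lots and curves, and a 20% laboratory offset is quite plausible for this assay. Duplicates share that bias, kit controls can pass despite it, and the tau assays have separate calibrators.

So we should expect a technical offset, most likely from the Aβ lot, calibration or local assay handling, with adsorption a close second. First we exchange frozen aliquots and measure the same CSF at the low centre and another, comparing tube catalogue numbers and actual transfers meanwhile. If the deficit follows the measuring laboratory, we repeat with a common lot to separate reagents from technique. If it follows the samples, we split fresh CSF through both sites' plasticware before considering a patient difference.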